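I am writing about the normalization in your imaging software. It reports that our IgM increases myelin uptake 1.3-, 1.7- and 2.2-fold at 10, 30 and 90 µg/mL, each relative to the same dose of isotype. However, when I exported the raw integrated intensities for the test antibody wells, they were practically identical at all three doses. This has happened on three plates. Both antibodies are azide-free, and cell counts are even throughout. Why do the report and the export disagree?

The likeliest explanation is that your isotype signal falls as its dose rises. Each fold change is the test antibody divided by the matching isotype, so a flat numerator and a shrinking denominator give a rising ratio, and both the report and the export can be correct. Your figures imply isotype signals of about 77%, 59% and 45% of the test signal at 10, 30 and 90 µg/mL.

To check, export the raw isotype intensities for the same time point and plot them beside the test wells and any wells given myelin without antibody. If the isotype declines by about 40% from the lowest to the highest dose, the arithmetic is explained. If it is also flat, check the reference well assignments, background subtraction and whether the report uses the same metric as the export. A reused template could repeat an error on all three plates.

Assuming the isotype does decline, the no-antibody wells determine the interpretation. If your IgM matches them, there is no evidence that it raises uptake above baseline, and the apparent effect comes from suppression by the control. If it sits above them, it may have a real effect that is already maximal at 10 µg/mL, so titrate down to about 0.1 µg/mL.

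With azide and cell loss excluded, I would first suspect that the isotype binds myelin or the cells and interferes with uptake, since IgMs are often polyreactive. A different clone is the best test and fix. The next candidates are its storage buffer and aggregates, which you can address by exchanging both antibodies into the same buffer, spinning at about 10,000 g for five minutes and rechecking concentrations.

On the next plate, include no-antibody wells, matched buffer volumes and a second IgM control at all three doses. If both controls suppress uptake equally, your antibody may be offsetting a general IgM effect. Until then, show the raw curves and avoid describing the ratios as a dose-dependent increase.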